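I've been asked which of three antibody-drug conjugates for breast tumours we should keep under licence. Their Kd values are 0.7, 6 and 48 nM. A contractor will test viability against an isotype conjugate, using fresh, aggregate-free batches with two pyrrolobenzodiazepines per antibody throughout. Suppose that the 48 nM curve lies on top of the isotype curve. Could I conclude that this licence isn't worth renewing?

People will ask whether the material spoiled in storage, but these batches will be fresh. What bothers me is that "no better than control" only means "inactive" if the control does nothing. An active reference takes its own effect out of the comparison. In nematodes, mirror-image glucose is meant to control only for osmolarity, yet it can mimic ordinary glucose, so a true response gets dismissed.

Here the reference is loaded with a potent drug. It probably kills nonspecifically at concentrations where a weak binder is mostly unbound. I can estimate occupancy as C/(C + Kd) at the isotype's IC50. At 2 nM, say, that's 4%, too little for a negative to mean much. We could be handing back our best asset.

So no, I couldn't conclude that. A moderate-affinity conjugate can fail even a generous selectivity cutoff and then give the most durable tumour control. The evidence comes from few antibodies, so this earns it a test and no more. I'll request internalization and post-conjugation binding data. If those are sound, I'll ask for xenografts with all three plus isotype, at equimolar doses falling threefold until the candidates differ. My recommendation will wait for tolerability, at least three weeks of circulating antibody measurements, and six to seven weeks of watching for relapse.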